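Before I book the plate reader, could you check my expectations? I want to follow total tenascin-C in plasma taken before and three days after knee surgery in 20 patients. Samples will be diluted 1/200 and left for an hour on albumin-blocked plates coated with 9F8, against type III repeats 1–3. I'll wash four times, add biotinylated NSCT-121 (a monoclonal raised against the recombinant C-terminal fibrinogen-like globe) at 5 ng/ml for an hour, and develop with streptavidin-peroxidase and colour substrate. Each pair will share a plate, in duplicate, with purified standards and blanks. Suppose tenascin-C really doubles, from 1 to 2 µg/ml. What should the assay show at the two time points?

A sandwich assay gives signal when a molecule is both held on the plate and recognised by the detector. Here, 9F8 holds tenascin-C by repeats 1–3 and NSCT-121 binds the C-terminal globe. Both regions lie outside the alternatively spliced segment, so large and small isoforms will be counted.

The globe's resemblance to fibrinogen makes me pause, because fibrinogen rises after surgery and will be at roughly 15 µg/ml even in your diluted plasma, a few thousand times the tenascin-C by mass. To add signal, though, it would have to stay on the plate and also bind NSCT-121. It lacks the type III repeats that 9F8 captures, the surface is blocked, and four washes remove the plasma before the detector arrives. Any trace left would then need to bind a monoclonal raised against a considerably diverged relative, at only about 30 pM antibody, where weak cross-reactions contribute very little. I wouldn't expect that to shift your result.

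The wells should therefore read about 5 ng/ml before surgery and 10 ng/ml on day three, which gives 1 and 2 µg/ml after multiplying by 200. Blank-corrected absorbance will roughly double if that part of the curve is linear, and the concentrations interpolated from your standards should show the twofold rise either way. Go ahead and book the reader.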